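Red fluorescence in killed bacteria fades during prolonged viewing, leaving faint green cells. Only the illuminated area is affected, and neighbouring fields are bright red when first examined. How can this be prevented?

Reduce the light each field receives, because this is photobleaching. Assuming you're using SYTO 9 and propidium iodide (PI), dead cells contain both dyes, and PI suppresses the green emission. As it bleaches, the remaining green shows through, making dead cells look alive.

Find and focus using dim transmitted light, or focus on one field and move to an untouched neighbour for the picture. Capture red first, then green, and close the shutter between exposures. Start at 10 to 25% illumination, using neutral density filters if necessary, and recover brightness with camera gain or 2 × 2 binning. Blue light also excites PI, so limit viewing in the green channel too. Closing the field diaphragm to the camera's view protects the surrounding cells.

To find your working limit, take 20 successive images of a killed control and see when red intensity has dropped by about 10%. Stay well within that exposure, use identical settings for every sample, and count from saved images.

If you need prolonged observation, take fewer frames and leave PI in the medium so bleached dye can be replaced. An antifade suitable for live cells may help, but check it on live and killed controls first, and avoid glycerol mountants, which can damage membranes. Exclude any fields that have already faded, as they will overestimate survival.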